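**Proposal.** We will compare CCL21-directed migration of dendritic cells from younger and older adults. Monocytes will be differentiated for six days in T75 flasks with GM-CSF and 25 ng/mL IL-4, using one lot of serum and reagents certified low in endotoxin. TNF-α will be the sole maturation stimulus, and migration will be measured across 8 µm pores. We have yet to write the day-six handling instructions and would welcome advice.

**Review.** Premature activation by endotoxin would be most reviewers' concern, and your certified reagents make it unlikely.

Day six matters because the culture changes purpose then. Whenever cells pass through successive programmes, the driver of the earlier one may act as a brake on the later one, and it keeps signalling for as long as it remains.

IL-4 is known to do this to TNF-α maturation. At your dose, expect a half to a third of the surface CCR7 you could have had, with poorer chemotaxis and T cell stimulation. You would underestimate migration, and an apparent age effect might reflect how strongly different donors respond to IL-4.

The instructions should therefore require thorough removal of IL-4. Changing part of the medium is unlikely to do, since even 1 ng/mL lowers CCR7. Collect all the cells, including those floating, centrifuge, and discard the supernatant. Wash two or three times in large volumes of cytokine-free RPMI. Resuspend in fresh RPMI containing 10% serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α, with no other cytokine, and harvest after 48 hours.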